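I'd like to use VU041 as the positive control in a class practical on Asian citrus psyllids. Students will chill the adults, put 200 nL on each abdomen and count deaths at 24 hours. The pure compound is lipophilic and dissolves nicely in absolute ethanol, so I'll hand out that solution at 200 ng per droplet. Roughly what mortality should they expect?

Your dose goes on the outside of the animal but has to act inside it. Whenever an agent must cross a layer that it moves through badly, a susceptible target can look resistant. Antibiotic screens meet this when test bacteria set in agar die directly above an antibiotic producer but survive at the well's edge, probably because the drug hardly travels through the gel.

Your intervening layer is the waxy cuticle, and a clear solution tells you nothing about passage across it. Expect little or no mortality above background. Your students would conclude that they had dosed badly or that VU041 is harmless.

This compound needs a trace of nonionic surfactant to work well by contact, probably to help it spread and enter. Before trying more compound or another solvent, make 1% Tween-80 in ethanol and dilute it hundredfold in ethanol. Dissolve VU041 in this 0.01% vehicle at 1 mg/mL, and your droplet should kill most of the insects. Give the negative controls the same vehicle, Tween included.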